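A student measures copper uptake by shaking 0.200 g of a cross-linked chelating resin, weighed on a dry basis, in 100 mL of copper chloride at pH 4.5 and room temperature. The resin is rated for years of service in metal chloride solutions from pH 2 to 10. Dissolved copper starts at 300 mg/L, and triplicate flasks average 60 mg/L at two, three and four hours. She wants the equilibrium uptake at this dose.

The resin is working well inside its service range, so it remains the same material throughout the test. That matters because a sorbent that transforms in solution can capture metal and then release some. The framework ZIF-8 can do this with copper, settling roughly a fifth to a quarter below its half-hour uptake. Reports of that behaviour are mixed, so anyone using such a framework should check by sampling over a full day.

A durable resin that grips copper through chelating groups has no such breakdown to undergo. Three successive readings already agree, and the student can use the ordinary mass balance, q = (C₀ − Cₑ)V/m. Here C₀ and Cₑ are the starting and equilibrium concentrations, V is the solution volume, and m is the dry resin mass.

Substituting gives (300 − 60) mg/L × 0.100 L / 0.200 g = 120 mg/g. She should report this as the equilibrium uptake, together with the spread among flasks, the dose, the pH, the temperature and the final concentration.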